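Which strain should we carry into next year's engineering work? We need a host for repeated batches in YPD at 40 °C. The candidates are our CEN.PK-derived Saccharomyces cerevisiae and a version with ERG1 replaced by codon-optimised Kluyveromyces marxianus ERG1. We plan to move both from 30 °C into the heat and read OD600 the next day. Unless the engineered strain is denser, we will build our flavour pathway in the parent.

Best answer: A next-day comparison is customary, but it would hand you the wrong host. Under your conditions, this replacement gives no detectable gain in 24-hour density until the third daily passage, then leads through the seventh.

Grow five independent cultures of each candidate at 40 °C. Every 24 hours, record OD600 and restart each at 0.1 in fresh YPD. Continue for about seven passages, comparing the strains at each with a two-sided Welch's t-test. Hold off on construction for that week, and put your pathway into the strain that leads once growth has stabilised.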